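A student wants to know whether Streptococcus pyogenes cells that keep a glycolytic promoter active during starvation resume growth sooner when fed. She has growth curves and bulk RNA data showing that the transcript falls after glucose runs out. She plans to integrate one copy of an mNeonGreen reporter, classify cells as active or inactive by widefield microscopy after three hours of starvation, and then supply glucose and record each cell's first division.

The decisive detail is that one gene copy must supply enough light for imaging, while its product must fade within three hours.

Question 1. Which reporter allows her to classify the cells?

She should fuse mNeonGreen to the species' own ssrA degradation tag, with the last three residues changed to LDD. Despite its reputation as a stable control, LDD loses about half its signal in three hours without translation, and cells stay visible.

Question 2. Why would the usual choices spoil the regrowth comparison?

Untagged protein persists, so inactive cells would look active. ASV, the familiar E. coli compromise, leaves S. pyogenes almost invisible, so active cells could look inactive. Either error mixes her groups and could hide a real difference.

Question 3. How should she define an active cell?

She should first confirm that growing cells clearly exceed a promoterless control. Because decay during natural arrest is uncertain, she should give a parallel culture 100 µg/mL spectinomycin at starvation, provided it is susceptible. Untreated cells brighter than that distribution three hours later are her candidates for continued expression.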